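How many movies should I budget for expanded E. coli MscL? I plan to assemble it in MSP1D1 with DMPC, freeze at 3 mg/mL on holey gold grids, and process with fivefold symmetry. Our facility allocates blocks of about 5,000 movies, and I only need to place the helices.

Best answer: Any budget assumes that the desired state is on the grid, and yours infers that from how a lipid behaves in bulk. A membrane hemmed in by protein can exert quite different forces, perhaps because its area is fixed however many molecules it holds. Inside MSP1D1, DMPC leaves MscL closed, so extra blocks would only sharpen the wrong structure.

It is the thicker lipid in bulk, DSPC, that gives expanded particles in discs. Switch to it at roughly 1:1:80 channel:scaffold:lipid, assembling at room temperature, far below its melting point, and removing detergent overnight at 4 °C. Confirm a shift by DEER against DOPC discs before applying for time. Then request around four blocks, because expanded particles are heterogeneous, and hope for helix-level detail. Classify without symmetry first, looking for flattened side views and wider pores.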